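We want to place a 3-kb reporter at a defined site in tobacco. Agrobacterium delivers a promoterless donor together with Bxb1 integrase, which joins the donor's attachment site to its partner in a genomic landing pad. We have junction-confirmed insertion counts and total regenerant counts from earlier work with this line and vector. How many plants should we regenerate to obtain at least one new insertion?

Most people would keep the donor and calculate from its past frequency, and that is right here. Testing U6 at both donor ends matters when Cas9 knock-in relies on homology-directed repair. Bxb1 performs the strand exchange itself, so that concern does not apply.

Estimate p as confirmed insertions divided by regenerants. Each independent plant fails with probability 1−p, so all n fail with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p). Round up and regenerate that many for a 95% chance of success.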